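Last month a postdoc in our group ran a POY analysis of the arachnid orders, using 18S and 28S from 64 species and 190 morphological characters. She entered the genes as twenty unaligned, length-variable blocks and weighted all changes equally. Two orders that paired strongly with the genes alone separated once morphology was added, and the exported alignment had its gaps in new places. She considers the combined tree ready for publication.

The gaps moved when morphology was added, although the sequences were unchanged. Together with the lost clade, this suggests that POY realigned bases to accommodate morphology and masked real conflict. Equal weighting does not prevent that.

Before publishing, she should use secondary structure to identify positions homologous across all species and lock them with the prealigned option. Only the uncertain stretches should be optimized, as individual fragments that never mix different helices. She can then repeat both searches and reexamine that pair. A slightly longer tree is expected, because restricting alignment raises cost.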